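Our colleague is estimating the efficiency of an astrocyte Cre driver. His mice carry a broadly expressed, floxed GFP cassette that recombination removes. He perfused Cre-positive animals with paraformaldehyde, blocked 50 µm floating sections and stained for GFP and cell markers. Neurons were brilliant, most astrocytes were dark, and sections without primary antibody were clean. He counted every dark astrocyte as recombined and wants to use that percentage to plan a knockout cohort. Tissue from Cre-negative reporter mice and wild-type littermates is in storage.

The percentage is usable only if an unrecombined astrocyte would have stained positive, and he has not shown that. In aldehyde-fixed brain, GFP-expressing astrocytes can stain weakly right beside brilliant neurons, probably because fixation conceals epitopes. Every astrocyte missed this way inflates his efficiency estimate. A clean control without primary antibody says nothing about missed cells.

The most valuable next step is to compare heated and unheated sections, particularly from the Cre-negative reporter mice.

1. Split adjacent sections from Cre-positive, Cre-negative and wild-type animals into two sets, and wash them.
2. Hold one set at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) plus 50 mM glycine. Cool it and rinse in 0.1 M phosphate buffer. Do not assume that room-temperature glycine is equivalent.
3. Block both sets for 12 hours at 4°C in phosphate buffer containing 10% horse serum and 0.4% Triton X-100.
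4. Incubate for another 12 hours at 4°C in that solution with rabbit anti-GFP and a marker antibody from another host, starting at 1:1,000. Use NeuN or GFAP, adding SOX9 or S100β in cortex. Antibody detection is needed because heat may dim native GFP.
5. Wash, apply fluorescent secondaries at 1:1,000 overnight at 4°C, wash again and mount.
6. Image at identical settings that capture faint astrocytes. Take thresholds from matching wild-type sections, and check that markers and morphology are intact.
7. For each region, genotype and treatment, divide GFP-positive astrocytes by all marker-positive astrocytes.

If heating increases this fraction while wild-type tissue remains blank, he should recount using heated sections throughout. If it adds nothing, he can omit it. The evidence is sparse and the size of the undercount is unknown, so no standard correction exists. Only GFP loss relative to identically treated, clearly labeled Cre-negative astrocytes should guide the knockout plan.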